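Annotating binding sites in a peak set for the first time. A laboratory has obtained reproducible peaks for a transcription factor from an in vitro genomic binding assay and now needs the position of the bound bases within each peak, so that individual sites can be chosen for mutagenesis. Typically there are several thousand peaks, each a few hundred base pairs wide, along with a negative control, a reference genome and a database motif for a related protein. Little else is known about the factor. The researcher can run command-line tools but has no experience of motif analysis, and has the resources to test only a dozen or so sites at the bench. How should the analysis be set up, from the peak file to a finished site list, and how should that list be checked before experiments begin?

I would learn the motif from the peaks, then scan near their summits, keeping the relative's motif for comparison.

1. Remove peaks enriched in the negative control and extract 100 bp around each summit with bedtools.
2. Run MEME-ChIP on the strongest 600, with repeats masked and widths of 6 to 20. Reserve the rest for checking.
3. Choose a motif that CentriMo shows is concentrated at the reserved summits. Resemblance to the relative's is reassuring. If none qualifies, try STREME with more peaks and 200 bp windows.
4. Scan all peaks with FIMO at p < 0.0001, using a background model from your sequences. Short motifs may need 0.001.
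5. Collapse overlapping hits and record coordinates, strand, score, summit distance and peak height.

Before ordering oligos, confirm that hits are clearly more frequent than in GC-matched unbound regions. Re-extract their sequences to catch coordinate errors, since FIMO counts from one and BED from zero, and inspect candidates beside the control in IGV.

For the bench, choose eight strong, solitary matches within about 20 bp of a summit, two weaker ones and two unbound matches as controls. Change two or three of the most informative bases, rescan to make sure you have not created another site, and compare wild type and mutant by gel shift.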